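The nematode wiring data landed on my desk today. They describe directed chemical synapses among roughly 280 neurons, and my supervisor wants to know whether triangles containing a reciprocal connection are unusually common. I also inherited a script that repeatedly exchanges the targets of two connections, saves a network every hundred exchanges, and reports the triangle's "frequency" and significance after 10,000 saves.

A hundred exchanges leave most of this network untouched, so consecutive saves are close relatives. Ten thousand of them could give a misleadingly narrow distribution and significance that changes on rerunning.

My priority is therefore four chains with separate seeds, with all counts retained. I will see whether their histograms, means, standard deviations and verdicts coincide. If not, I need more exchanges before the first save and between saves. Should that fail, my answer is "unresolved." Agreement would reassure me without proving uniform sampling.

"Frequency" also needs checking. It may mean the triangle's fraction of all connected triples, whose total shifts during randomization and can even reverse the verdict. I am choosing raw count now, with the fraction alongside.

For N saves, b of them at or above my observation, I will take p = (b + 1)/(N + 1). I will trust it only down to about (1 + 2Σρ)/N, where Σρ sums the lagged autocorrelations, and multiply it by the number of triangle types tested. My supervisor gets the settings, fold enrichment and every chain's p-value.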